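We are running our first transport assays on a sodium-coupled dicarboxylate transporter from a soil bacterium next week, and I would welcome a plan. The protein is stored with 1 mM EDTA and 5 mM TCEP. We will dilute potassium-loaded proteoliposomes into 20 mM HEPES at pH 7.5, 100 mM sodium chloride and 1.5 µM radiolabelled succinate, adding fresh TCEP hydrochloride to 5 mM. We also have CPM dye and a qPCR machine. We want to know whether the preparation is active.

Change the reductant first. With 5 mM TCEP, you could see near-background uptake from fully active protein. TCEP seems too large to mimic succinate, but two of its three carboxylates may fit the site while the remainder faces solvent.

1. Flag everything with at least two acidic groups, including storage buffer carryover. Here that means TCEP and EDTA. EDTA is less worrying, since not all polycarboxylates bind, but test both.
2. Run your first assay without reductant. If the protein needs one, begin with β-mercaptoethanol or no more than 0.5 mM TCEP.
3. Titrate each suspect against additive-free and protein-free controls, and accept only concentrations that preserve the initial rate. Equalise sodium, potassium and final pH, since TCEP hydrochloride acidifies buffers. For competition, the fraction of activity left is (Km + S)/(Km(1 + I/Ki) + S), where S is substrate concentration, I is additive concentration and Ki is its inhibition constant. If S equals Km and I is twenty times Ki, about a tenth remains.
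4. Compare TCEP with equimolar β-mercaptoethanol to separate binding from redox effects. Include an active cysteine-free variant if you have one.
5. Look for a raised melting temperature with about 10 mM neutralised TCEP, using succinate as the positive control. Include 50 mM sodium, because very low sodium or high salt can hide shifts. Shifts may require a hundred times Km, so do not read them as affinities.
6. Run dye blanks without protein, as TCEP increases CPM background. If the melt is obscured, raise the protein to 8 µg per 50 µl.
7. Repeat the melt with a folded binding-site mutant. A much smaller shift points to the substrate site.

This guidance derives from just one transporter, and how TCEP binds is unknown. Inhibition can also rise more steeply than the formula predicts, so measure your own safe level, and call the effect competitive only if extra succinate restores uptake at verified pH.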